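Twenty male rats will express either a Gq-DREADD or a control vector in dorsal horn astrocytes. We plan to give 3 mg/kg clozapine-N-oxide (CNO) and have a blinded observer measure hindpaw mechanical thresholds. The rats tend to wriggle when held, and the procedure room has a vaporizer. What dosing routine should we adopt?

The routine determines which everyday signals accompany the treatment. A response that depends on such a signal will seem weak wherever a tidy procedure removes it. Young mouse pups, for instance, may freeze instead of approaching their mother on perfectly clean bedding, probably because nothing smells familiar.

Here the easily discarded signal is low-threshold input from skin and limbs. Quieting the rats with isoflurane would suppress it, and unchanged thresholds could be mistaken for proof that astrocyte activation does nothing.

A peculiarity of this system is that touch and movement early in activation appear to determine whether nociceptive synapses grow stronger or, in their absence, weaker. A rat kept anesthetized for 10–15 minutes after dosing can show no later hypersensitivity, however alert it is when tested. Deal with the wriggling by habituation. Give CNO intraperitoneally to awake rats of both groups, free them immediately, and standardize handling. Log movement for at least 15 minutes, and begin testing at about 90 minutes.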